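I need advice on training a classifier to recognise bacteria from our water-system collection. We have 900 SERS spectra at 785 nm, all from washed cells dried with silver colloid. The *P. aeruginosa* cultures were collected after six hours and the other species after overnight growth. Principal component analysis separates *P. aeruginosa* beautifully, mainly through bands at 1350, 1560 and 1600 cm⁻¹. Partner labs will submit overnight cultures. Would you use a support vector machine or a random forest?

Either model could learn a marker that your partners' samples lack. Those bands suggest pyocyanin, which washed cells appear to release while drying on silver. It can dominate late exponential harvests yet contribute almost nothing overnight, however blue-green the broth becomes. Randomly splitting your present spectra would conceal that failure.

First, compare the loadings and raw spectra with pyocyanin and nucleobase standards on your colloid. Check blank silver, medium, filtered final wash and supernatant from undried cells mixed with colloid. Bands exclusive to dried cells support release.

Second, grow every isolate from OD 0.15, harvest at about 3, 6 and 24 hours, and adjust to OD 0.3. Collect triplicates across three days. Evidence for the timing is sparse, and some *P. aeruginosa* isolates give nucleobase spectra instead, so include several.

Third, agree one reproducible harvest protocol with your partners. If it must be overnight, train on overnight cultures and allow for greater variability. Only then compare algorithms, holding out whole isolates and culture days.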